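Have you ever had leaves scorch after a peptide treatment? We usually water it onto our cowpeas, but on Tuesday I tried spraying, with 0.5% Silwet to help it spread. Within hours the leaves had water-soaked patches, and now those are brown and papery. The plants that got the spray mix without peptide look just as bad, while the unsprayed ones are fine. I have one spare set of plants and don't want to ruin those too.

The Silwet is almost certainly responsible, since the mix scorched leaves without peptide. At 0.5% it floods the leaf's air spaces and damages membranes. Before treating the spare set:

- Try 0.01% and 0.02% Silwet on a few unsprayed leaves, alongside the mix without Silwet, and wait 48 hours.
- If even the mix without Silwet scorches, check its solvent, salts and pH. If only Silwet does, try 0.02% Tween 20.
- Use the lowest rate that wets evenly, misting late in the day on well watered plants. Brief darkening is fine if it clears within an hour or so.

Keep the control without peptide, and leave the scorched plants out of your data. If the experiment doesn't need leaf delivery, your usual watering method is safest. If you spray a peptide that signals from root to shoot, include hundredfold and thousandfold lower doses, since a root dose can have the opposite effect on shoots. That applies to SymCEP7 in Medicago nodulation, but cowpea may differ.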